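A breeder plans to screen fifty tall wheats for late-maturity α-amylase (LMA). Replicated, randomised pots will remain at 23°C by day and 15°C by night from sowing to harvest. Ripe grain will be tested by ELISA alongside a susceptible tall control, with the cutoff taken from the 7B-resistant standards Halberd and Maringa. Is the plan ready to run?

Model answer: The plan treats lines with an altered gene as non-responders. That can mislead when a response is merely weakened and something provokes it strongly. For these standards, the provocation is a cool shock after warm growth, which can make them express LMA and lift the cutoff until susceptible lines pass. Laboratories differ on that effect, so anyone applying a shock should check it locally.

These plants, however, keep one mild daily cycle throughout. There is no warm phase followed by a shock. Susceptible tall wheats express LMA unaided, and the standards were classified as resistant in unshocked conditions. The plan is ready: run it as written, with Halberd and Maringa setting the cutoff.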